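Dear colleague,

Whatever we do to a cell may also affect the steps by which it reports back to us. Consider importazole, which blocks transport into the nucleus. It can lower the overall level of a protein expressed from a plasmid, possibly because expression needs that transport too. Someone measuring only nuclear protein would blame the whole loss on failed import. The general difficulty is that one intervention has two routes to the same number.

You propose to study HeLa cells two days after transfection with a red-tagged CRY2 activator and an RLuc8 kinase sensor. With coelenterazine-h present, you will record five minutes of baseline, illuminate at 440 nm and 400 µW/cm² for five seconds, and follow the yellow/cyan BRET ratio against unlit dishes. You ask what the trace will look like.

Your stimulus has two routes as well, since it lands on both the switch and the reporter. The light is your importazole, kinase activity your nuclear import, and the luciferase reaction your plasmid expression. I expect a prompt rise that you would be tempted to credit entirely to the kinase, and your unlit dishes would appear to agree.

The analogy alone wouldn't tell me that. It happens that this dose of 440 nm light suppresses RLuc8/coelenterazine-h emission, raising the ratio for up to about two minutes even without CRY2. We are not sure of the mechanism.

With importazole one must correct for the second route, but you can avoid yours. Please use a single 100 ms pulse at 490 nm, with 440 nm filtered out. Try 55 µW/cm² first, and check that the red tag reaches the membrane. Add illuminated dishes containing sensor and substrate without CRY2, and proceed once their ratio stays flat.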